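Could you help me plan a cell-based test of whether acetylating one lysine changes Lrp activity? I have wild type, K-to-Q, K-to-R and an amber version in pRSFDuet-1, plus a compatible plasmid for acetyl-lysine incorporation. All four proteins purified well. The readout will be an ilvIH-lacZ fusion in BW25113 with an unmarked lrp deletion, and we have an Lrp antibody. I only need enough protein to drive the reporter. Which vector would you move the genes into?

I would leave them where they are until you have seen one blot. BW25113 lacks T7 polymerase, but a high-copy T7lac vector can still supply a regulator at above-native levels that rise with IPTG. Recloning now could cost you a week for control you already have. This behavior has not been established across regulators or strains, so treat the first experiment as a pilot.

Start by transforming each construct, and the empty vector, into your reporter strain. Its native lacZ is already inactive, which matters because IPTG would otherwise induce it. Keep the incorporation plasmid and supplements the same throughout.

Next, grow each strain at 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. Keep all the low points, since wild type may need only around ten micromolar. Harvest at OD600 0.6, probe for Lrp and normalize to total protein. Run the lrp-positive parent alongside, because Lrp is fairly abundant for a regulator and you need to see where your amounts fall.

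Then choose doses that give equal protein, construct by construct. This matters most for your conclusion. Amber suppression is inefficient, so that version may need the top of the range while wild type sits near the bottom. At one shared dose, a shortage of protein could pass for inhibition by acetylation. An early amber codon may give no band at all, despite your successful purification. Compare only the constructs you can bring to similar abundance.

Now run the reporter assay, including empty vector at every dose you selected. That controls for IPTG effects and gives you an Lrp-free baseline, which omitting inducer does not guarantee. Check Q against the acetylated protein and R against wild type before interpreting them as mimics, since they can behave differently in cells and binding assays.

Move to a host-recognized promoter if Lrp is missing, insufficient or unresponsive. Should you need complete shutoff, or levels held at or below native, build a tightly regulated low-copy or chromosomal version.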